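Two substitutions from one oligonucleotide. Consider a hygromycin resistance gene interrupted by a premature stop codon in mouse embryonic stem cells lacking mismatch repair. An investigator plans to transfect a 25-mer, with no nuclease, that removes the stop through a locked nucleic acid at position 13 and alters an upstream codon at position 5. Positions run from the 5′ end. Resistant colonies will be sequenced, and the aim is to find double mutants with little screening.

The unselected change lies in the 5′ arm, within the six to eight nucleotides that an endonuclease apparently removes after annealing. Most resistant colonies will therefore lack it.

The remedy is three consecutive phosphorothioate linkages immediately 3′ of that change, at 5–6, 6–7 and 7–8, with phosphodiesters elsewhere. Retention can rise from about a tenth to about nine tenths. A block three positions further inward is roughly half as effective, while terminal protection leaves the internal cut unopposed. Because support comes from a single locus, confirm retention by sequencing about ten colonies.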